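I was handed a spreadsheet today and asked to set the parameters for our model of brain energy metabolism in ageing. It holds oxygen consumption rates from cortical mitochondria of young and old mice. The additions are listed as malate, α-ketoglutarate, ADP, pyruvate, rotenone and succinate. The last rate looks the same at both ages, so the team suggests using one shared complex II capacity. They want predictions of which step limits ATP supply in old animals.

The predictions will inherit whatever I assume about that shared parameter, so I need to know whether the last rate really measures capacity. The α-ketoglutarate bothers me. It was still there after rotenone, and aspartate aminotransferase can convert it, with aspartate, into glutamate and oxaloacetate. Oxaloacetate inhibits complex II. Added glutamate would drive the reaction the other way.

For brain mitochondria, I could be underestimating capacity by two fifths or more and missing an age difference of about a fifth. The model would then rule out any ageing of complex II simply because I had told it to. The mechanism is unconfirmed and those sizes are only a guide, so I need measurements from our own material.

Could I just scale the column up? No, because suppression might differ with age, and multiplying equal numbers by one factor leaves them equal.

I will request the following work.

1. Fresh preparations will start on 10 mM glutamate and 2 mM malate without α-ketoglutarate, which is the essential change. Adding 2 mM ADP and 10 mM pyruvate will give the complex I-linked rate.
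2. About 1.5 µM rotenone and then 10 mM succinate, both checked by titration, will give the plateau I fit. Atractyloside will give the non-phosphorylating rate.
3. Each preparation will also get a separate α-ketoglutarate run. I will compute 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate) and see whether the age effect changes with background.
4. Another glutamate run, with succinate ahead of rotenone, will serve as confirmation.

I will inspect absolute rates too, since respiratory control ratios can stay flat while both rates fall. Before modelling a succinate-specific loss, I want unchanged complex I-linked and complex IV rates and a higher ratio of complex I-linked to complex II-linked respiration. Lowering the enzyme's own activity needs a direct assay.

For now, I will label the column "succinate-supported respiration with α-ketoglutarate, malate and rotenone; a difference may be masked". A shared value may prove right, but I cannot fix it yet.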